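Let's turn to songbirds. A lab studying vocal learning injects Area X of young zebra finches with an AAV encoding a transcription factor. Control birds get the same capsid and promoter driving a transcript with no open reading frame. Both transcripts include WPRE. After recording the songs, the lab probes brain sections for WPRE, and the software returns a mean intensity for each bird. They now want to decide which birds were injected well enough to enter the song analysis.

A quick ranking by intensity would probably throw out well-injected controls. You see, a coding transcript tends to fill the cell, while one with nothing to translate tends to show up as a few specks. It may be held in the nucleus or broken down faster. Intensity therefore mixes how much vector arrived with what happened to its RNA. The control can look dimmer even at a higher dose, and even when the coding vector kills cells.

So what should you do? First, confirm the doses by droplet digital PCR, ideally before surgery, because qPCR can disagree by about a factor of two. Second, before anyone scores a slide, write down that you expect dim, speckled controls. Commit to using no common brightness cutoff and to leaving song scores unadjusted for signal.

Third, take pilot sections and an uninjected brain, and find a threshold that picks up lone specks. Fourth, and this matters most, draw around the territory containing labeled cells in serial sections. Divide the part lying within Area X by the total area of Area X. That coverage is how you judge the injection. Counting positive pixels would just bring cell filling back into your answer.

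Fifth, counterstain the nuclei, go to high power, and note which pattern each bird shows. Keep intensity comparisons within a single construct. Sixth, if you need a number for equal delivery, assay vector DNA in tissue taken early, before any degeneration.

Specks across Area X fit successful delivery. No label, or label in the wrong place, points to the injection or the assay. A higher control dose should reach farther, but don't add vector just to gain brightness, because you risk gliosis.

The evidence here is thin and comes from rats, the mechanism is inferred, and these checks are unvalidated. Let your pilot show you whether finches behave the same way.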